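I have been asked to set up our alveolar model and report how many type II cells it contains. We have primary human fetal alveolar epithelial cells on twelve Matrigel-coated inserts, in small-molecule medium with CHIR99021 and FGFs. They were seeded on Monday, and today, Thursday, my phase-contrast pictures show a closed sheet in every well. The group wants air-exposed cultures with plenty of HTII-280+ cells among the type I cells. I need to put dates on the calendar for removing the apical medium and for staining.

The count I eventually get will arise in two stages. A type I-like sheet closes first, and HTII-280+ cells accumulate on it afterward, more readily under medium than in air. Lifting today would therefore leave me fewer of them. I will keep both chambers filled until day 14 after seeding, or day 7 if pressed, then air-lift for 7–14 days to mature junctions and surfactant production. These timings rest on limited evidence, so I will stain spare submerged inserts along the way and lift when 100 × HTII-280+ cells / total nuclei levels off.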